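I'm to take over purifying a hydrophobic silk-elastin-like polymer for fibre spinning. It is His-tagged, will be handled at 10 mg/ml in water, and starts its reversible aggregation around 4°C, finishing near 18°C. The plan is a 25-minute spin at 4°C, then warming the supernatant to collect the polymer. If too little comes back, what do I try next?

I'd be keeping the liquid from a material that has only just begun leaving solution. In that state much can stay suspended, while the sedimented share grows with run time, probably as more small clusters reach the bottom. So my 25 minutes might throw polymer out with the debris, and I'd wrongly write off water as a solvent. I only know of this for one plain elastin-like protein, and silk blocks could behave differently.

First, then, I'll cut the spin time. Urea can wait, since 4 M can push an elastin transition out of reach of practical warming. I'll spin aliquots for 2, 10 and 25 minutes and quantify both fractions on a gel, correcting for volume. If pellet losses rise with time, I'll use the briefest run that still clears contaminants.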